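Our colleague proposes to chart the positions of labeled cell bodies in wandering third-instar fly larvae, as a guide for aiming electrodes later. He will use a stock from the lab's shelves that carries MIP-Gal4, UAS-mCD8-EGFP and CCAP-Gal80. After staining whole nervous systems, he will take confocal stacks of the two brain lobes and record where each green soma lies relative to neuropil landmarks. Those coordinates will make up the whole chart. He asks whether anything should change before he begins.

This genotype deserves a moment's thought. In wandering larvae, CCAP-Gal80 leaves some MIP-Gal4-driven EGFP in the CAMB neurons, a group of CCAP cells important for ecdysis. When a conclusion requires those cells to be out of the pattern, the right course is to use Burs-Gal80 or Pburs-Gal80, each of which suppresses the reporter there, and to confirm it by staining.

His chart, however, contains only somata in the brain lobes. The CAMB cell bodies sit in abdominal neuromeres 1–4 of the ventral nerve cord, outside the region he is charting. However brightly they glow, and for whatever reason, they cannot be mistaken for cell bodies in the brain. He is also expressing only a reporter, so he has no silenced or killed cells to account for. Rebuilding the stock would cost weeks and do nothing for his coordinates.

The ordinary procedure is therefore sound.

1. Collect wandering third-instar larvae from uncrowded vials kept at one temperature, so that the brains are of comparable size.
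2. Dissect and fix the nervous systems, then stain with anti-EGFP and a neuropil marker.
3. Mount them in a consistent orientation, using spacers so that the coverslip does not flatten the lobes.
4. Image each lobe through its full depth, with sections close enough together to separate neighboring cells.
5. Mark the center of each soma. With this membrane reporter, a cell body appears as a bright outline around a darker nucleus, which distinguishes it from a swelling on a passing fiber.
6. Record the positions against the landmarks, and compare sides and animals to learn how much each position varies.

The chart should carry the full genotype, as any expression map would, so that the electrodes are later aimed in the same kind of animal. He should keep his CCAP-Gal80 stock and begin dissecting.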